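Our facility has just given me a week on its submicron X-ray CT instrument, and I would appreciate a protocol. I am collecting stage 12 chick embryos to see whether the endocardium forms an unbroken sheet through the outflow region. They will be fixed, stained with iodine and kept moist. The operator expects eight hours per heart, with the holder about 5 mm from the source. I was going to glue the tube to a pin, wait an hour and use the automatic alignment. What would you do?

Above all, I would shield the tube with reflective Mylar. At that distance the embryo absorbs radiant heat for the entire eight hours, which can soften edges and buckle the very sheet you are examining. Glue steadies only the holder, an hour's wait leaves the heat input unchanged, and alignment cannot repair tissue that has changed shape.

Begin with confocal images taken before the iodine goes on, if dimensions matter to you. Preparation tends to reduce volumes and can flatten cavities, perhaps through the stain's high osmolarity.

Next, warm cocoa butter until it has only just melted, transfer the stained embryo into it inside a plastic straw of about 4 mm diameter, and leave it to harden. It will cradle the heart and stop it from drying.

Now wind a few close-fitting layers of Mylar over the part of the straw that holds the embryo. You will lose very little X-ray signal. Fasten the ends above and below the field of view, and turn the stage slowly through 360 degrees, because you have little room for a loose flap.

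Once the mount has equilibrated, take a projection, wait several minutes and repeat it without rotating. Continued movement calls for extra layers or a longer working distance.

Use 0.5–0.6 μm voxels for the outflow region. For an overview of the entire embryo, choose about 1.5 μm or join overlapping scans.

Start segmentation with a plain threshold. You might expect a crystalline fat to look grainy, but cocoa butter gives a flat background even at this scale, although strongly phase-sensitive imaging could differ. Deal with bubbles only if you find some.

Finally, inspect the sheet for sharpness and continuity, identify it in histological sections, and check the lumen against your confocal images, since a crisp heart may still be shrunken.

Support for the wrap is only qualitative, so spend one extra embryo testing it. Run the covered scan before the bare one, as heating may leave permanent changes.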